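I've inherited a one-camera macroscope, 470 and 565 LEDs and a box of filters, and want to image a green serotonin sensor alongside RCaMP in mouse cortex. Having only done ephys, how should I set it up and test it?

I'd alternate the LEDs frame by frame through a dual-band dichroic and emitter. Look for exciters near 470/30 and 560/20, and emission bands around 510 to 540 and 590 to 650 nm, with no overlap between excitation and emission. The 565 LED is very broad, so it needs its exciter. Add a 450 nm longpass to that path too, since these LEDs usually have a second peak near 425 nm that can slip past the exciter and put green fluorescence in your red frames.

Have an Arduino switch the LEDs from the camera's exposure signal, lighting them only while all rows are exposing. Start at 20 frames per second total, with fixed gain and brightness at 60% of saturation. Record the LED pulses on your ephys DAQ so dropped frames can't silently swap colors.

On the bench, take dark frames, check for excitation leaks with a nonfluorescent reflector, and check stability with a fluorescent slide. Disable each LED in turn and confirm its frames go dark.

Then image mice expressing each sensor alone. The serotonin sensor mouse should show little beyond autofluorescence in the red frames. Blue light also excites RCaMP, and the dual emitter passes that red light, so calcium can masquerade as serotonin. Once the red frames are clean, measure that fraction in the RCaMP mouse and subtract it before calculating ΔF/F.

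Blood absorption can exceed the serotonin signal, so add a 530 nm reflectance frame for correction if possible, and compare against a binding-dead sensor. For a first experiment, average 30 whisker puffs, which should give a clear RCaMP spot in contralateral barrel cortex.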